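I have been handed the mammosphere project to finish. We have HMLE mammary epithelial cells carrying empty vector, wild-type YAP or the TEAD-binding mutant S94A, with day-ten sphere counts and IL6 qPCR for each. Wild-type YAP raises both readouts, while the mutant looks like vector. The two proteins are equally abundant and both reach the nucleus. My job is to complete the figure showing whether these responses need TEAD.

So far I can claim only that the mutated region matters. S94A also weakens association with serum response factor (SRF), and it can abolish IL6 and sphere responses that TEAD depletion actually increases. I need to remove TEAD itself.

I'll knock down the expressed paralogs together in vector and wild-type YAP cells, confirming that CYR61 and ANKRD1 fall. For each readout, I'll divide YAP minus vector under knockdown by YAP minus vector under control shRNA. Near zero in healthy cells supports a requirement. Near or above one argues against it.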